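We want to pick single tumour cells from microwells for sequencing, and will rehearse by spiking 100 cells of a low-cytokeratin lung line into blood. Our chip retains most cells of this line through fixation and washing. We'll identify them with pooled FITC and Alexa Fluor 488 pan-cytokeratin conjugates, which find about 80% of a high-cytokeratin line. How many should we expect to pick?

Cell loss is the usual fear, but your chip holds this line well.

What matters is that your benchmark comes from a stronger target. A detection limit that it clears easily can hide a weaker one almost completely. With the enzyme CaMKII, a spin that pellets one form's clusters misses most of another's, probably because they are smaller or less dense.

Your lung cells will mostly sit in their wells unrecognised. Expect around ten, probably the brightest and so an unrepresentative set.

Pooling conjugates broadens isoform coverage without assuring a visible signal. Switch to unlabelled CK3-6H5, AE1 and AE3 at 5 µg/mL, followed after washing by Alexa Fluor 488 anti-mouse IgG1 at 10 µg/mL. Use the IgG2a CD45 clone 5B1 so the secondary leaves leukocytes alone. Then plan on roughly 50 to 70 candidates, and confirm that in your rehearsal.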